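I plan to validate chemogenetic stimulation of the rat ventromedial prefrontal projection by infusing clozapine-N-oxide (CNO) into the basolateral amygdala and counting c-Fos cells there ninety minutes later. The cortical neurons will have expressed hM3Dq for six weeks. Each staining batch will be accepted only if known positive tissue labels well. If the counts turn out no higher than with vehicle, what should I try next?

A failed antibody would be the obvious suspect, but your positive tissue would already have excluded that.

Consider instead the two inferences in your design. You expect a receptor to behave at nerve endings as it does at cell bodies, and you judge it by a marker several steps downstream. A signal's effect can reverse between parts of a cell, and a marker that starts low may look the same after inhibition as after nothing at all.

Flat c-Fos counts could thus conceal a working receptor that is reducing prefrontal output. You might call it weak activation and lose months on higher doses or other activity markers.

Stimulating hM3Dq on these particular terminals can leave evoked currents in slices about a third smaller. Why is unknown, and with limited evidence and uneven results among labs, you should treat it as a possibility to test.

So go next to direct recording. Prepare rats co-expressing channelrhodopsin and hM3Dq, plus a channelrhodopsin-only group. About six weeks later, patch amygdala neurons in slices free of prefrontal cell bodies, at −70 mV in picrotoxin. Give paired flashes 50 ms apart every 30 seconds, aiming for a first current of about 100 pA. Compare five stable baseline minutes with the last five in 10 μM CNO. If the first current drops while the ratio of second to first rises, and controls stay steady, release has probably fallen. Keep this method for stimulation only if transmission goes up.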